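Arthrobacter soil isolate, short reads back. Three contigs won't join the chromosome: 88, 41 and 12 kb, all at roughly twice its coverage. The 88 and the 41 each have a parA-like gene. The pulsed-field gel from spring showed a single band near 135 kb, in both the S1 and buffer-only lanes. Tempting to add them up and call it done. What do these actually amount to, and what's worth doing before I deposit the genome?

My best bet is one plasmid of about 135 kb, possibly linear, but the sum doesn't prove it. The two larger contigs make 129 kb and all three make 141, and the gel can't reliably distinguish those totals.

Two parA genes could mean two plasmids, but one can carry both, and separate 88 and 41 kb circles should have given their own S1 bands. Matching coverage is weak evidence, since unrelated plasmids can share a copy number. The band without S1 suggests a linear molecule, which is known in Arthrobacter, although circles can also run there. A similarly sized circle could stay in the untreated well and join that band after S1, but you have too little unplaced sequence for that to be likely. The 12 kb contig could belong to the large plasmid, be a small plasmid that ran off, or be a two-copy chromosomal repeat.

1. Inspect the assembly graph and read pairs for joins, self-circularization and links to the chromosome.
2. Get long reads at around 50-fold coverage from the same stock, without size selection. This is the step most likely to settle everything. Include proteinase K in the extraction, since linear plasmids can have protein-bound ends, and look for terminal inverted repeats, which can make them assemble short.
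3. If that isn't possible, PCR outward from the contig ends and sequence the products, or probe both lanes for each contig, wells included, to see which hit the 135 kb band.
4. Before calling it linear, cut once, well away from the putative ends. A circle gives one full-length fragment and a linear plasmid two shorter ones.

If you need to deposit now, submit them as separate contigs in a draft genome, noted as putatively plasmid-derived.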